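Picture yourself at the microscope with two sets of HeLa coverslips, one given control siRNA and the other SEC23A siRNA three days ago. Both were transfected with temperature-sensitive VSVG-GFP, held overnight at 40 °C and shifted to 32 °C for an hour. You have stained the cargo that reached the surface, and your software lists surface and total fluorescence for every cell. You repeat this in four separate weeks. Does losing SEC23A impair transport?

You will be tempted to throw out the glaring cells and average the rest. But think about what remains after the knockdown. SEC23B is still there, and it can probably manage a light load. The shortage shows when there is a lot to export, in exactly the cells you wanted to discard. Even if you keep them, a pooled figure buries them under the dimmer majority.

So expose without saturating, and keep every healthy cell containing cargo. Subtract backgrounds and divide surface by total signal. Before comparing anything, draw low, medium and high boundaries from each week's control GFP, perhaps calling the top fifth high, and use them for both conditions.

In each class, divide the knockdown median by the control median to get R. Report all three, with high as your main comparison, and test log R against zero across weeks. Expect very roughly 10% inhibition in the lower classes and 30% at the top. The evidence for those figures is slim, so plot transport against expression and see whether your curves spread apart.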